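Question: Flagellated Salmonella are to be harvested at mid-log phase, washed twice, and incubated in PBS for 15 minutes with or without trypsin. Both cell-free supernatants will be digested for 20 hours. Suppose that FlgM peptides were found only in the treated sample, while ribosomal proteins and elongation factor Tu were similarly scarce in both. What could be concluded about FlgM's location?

Model answer: The comparison relies on an intervention in living cells having just one effect. If it also alters the release or recovery of soluble material, a treated-only signal has several possible origins.

Here cleavage from the surface is only one route into the supernatant, since FlgM is a soluble exported regulator. The markers argue against unequal lysis, and the matched digest makes incomplete digestion unlikely. Increased export, liberation of cell-associated protein and better passage of peptides through handling all remain possible, so calling FlgM surface-exposed would overreach.

Trypsin-only detection does not establish surface location. FlgM should be classed as secreted and reported as showing protease-dependent recovery of unknown cause, with no claim that control cells secrete none. To investigate, spike intact protein into a control before cell removal to measure losses, and immunoblot pellets and supernatants to follow release.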